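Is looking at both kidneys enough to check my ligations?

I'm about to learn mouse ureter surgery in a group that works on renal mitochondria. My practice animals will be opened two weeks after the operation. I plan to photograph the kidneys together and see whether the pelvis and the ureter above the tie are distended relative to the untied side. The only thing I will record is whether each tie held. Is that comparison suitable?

Yes, the untied side is a suitable comparison for that purpose.

It becomes a poor control when people use it to represent a healthy kidney in mitochondrial assays or histology. After 14 days in male BALB/c mice, mitochondria isolated from its cortex have around half the normal ADP-stimulated respiration on succinate, even though several other readouts look fine. Comparing sides then conceals the shared loss, so those experiments need time-matched shams and a separate check of each endpoint.

You are recording only whether a tie blocked the flow of urine. The untied kidney still drains freely, so it shows you what an undistended pelvis and ureter look like in that animal. The state of its mitochondria has no bearing on that, and sham mice would add nothing to your check.

At harvest, confirm that the ligature is in place, look for a widened ureter above it and a swollen, fluid-filled pelvis, and compare with the other side. Take your photograph and score each ligation just as you planned.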